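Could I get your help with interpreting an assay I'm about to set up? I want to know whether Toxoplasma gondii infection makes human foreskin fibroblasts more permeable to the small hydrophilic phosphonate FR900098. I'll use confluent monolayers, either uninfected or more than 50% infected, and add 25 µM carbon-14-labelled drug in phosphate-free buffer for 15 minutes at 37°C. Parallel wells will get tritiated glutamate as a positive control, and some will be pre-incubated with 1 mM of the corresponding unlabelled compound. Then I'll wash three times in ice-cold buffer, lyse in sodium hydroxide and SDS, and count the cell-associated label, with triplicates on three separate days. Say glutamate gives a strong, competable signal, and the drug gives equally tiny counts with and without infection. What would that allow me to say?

Your counts represent label still in the cells after washing, so they reflect entry minus exit. In principle, a drug that entered and was promptly pumped out, for instance by P-glycoprotein, could look like one that never got in.

For that to matter here, FR900098 would have to be a good substrate, and the pump would have to be active enough to cancel any extra entry caused by infection. Neither is likely. P-glycoprotein mainly collects fairly lipophilic, neutral or cationic molecules from within the membrane, whereas FR900098 is small, very polar and negatively charged at physiological pH. Foreskin fibroblasts also express little of the pump. Even a fixed amount of efflux would usually leave more label in cells with greater influx, and ice-cold washing slows transport during the washes. I would not add a pump inhibitor on this account.

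The strong, competable glutamate signal shows that the monolayers are capable of transport and that your washing, lysis and counting can recover a small charged solute taken up during the incubation. Phosphate-free buffer removes a possible competitor of the drug. With more than half the cells infected, a substantial new entry route should show up clearly in the well totals, and three separate days will show how consistent the lack of a difference is.

You could therefore say that these fibroblasts take up very little FR900098, and that T. gondii infection does not detectably increase its uptake at 25 µM over 15 minutes. Report both groups as picomoles per well or per cell, with the confidence interval for the difference and the glutamate control alongside. The result would fit poor passage across the host membrane being a barrier to the drug reaching the intracellular parasite.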